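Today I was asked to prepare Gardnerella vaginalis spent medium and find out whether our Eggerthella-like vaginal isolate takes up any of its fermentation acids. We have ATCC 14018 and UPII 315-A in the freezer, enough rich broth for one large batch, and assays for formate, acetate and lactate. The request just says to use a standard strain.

ATCC 14018 is tempting as the type strain, but it secretes no detectable formate, so I could miss the exchange entirely. A premature stop in its pyruvate formate-lyase gene is the likely, though unproven, cause. I will take UPII 315-A, which releases formate like other Gardnerella, because our recipient can consume that acid. Before scaling up, I will check its reading frames for all three acid pathways and assay triplicate 48-hour anaerobic cultures against uninoculated broth. Turbidity alone will not tell me that those pathways work.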